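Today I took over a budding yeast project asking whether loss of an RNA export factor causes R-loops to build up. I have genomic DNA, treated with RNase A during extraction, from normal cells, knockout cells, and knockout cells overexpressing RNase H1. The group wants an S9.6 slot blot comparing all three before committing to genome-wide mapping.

I should treat all three preparations with RNase III, with and without RNase H, and call only the difference hybrid. That means matched 300 ng portions, 2 units of RNase III each, three hours at 37°C, then cleanup and one shared membrane. Slots given both enzymes ought to be nearly empty.

My reason is that RNase A can spare double-stranded RNA, which this antibody also sees. In bacteria, that contaminant can even mimic rescue, so I cannot rely on overexpression alone. Its size in our yeast is unknown, and mock digests will show me.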